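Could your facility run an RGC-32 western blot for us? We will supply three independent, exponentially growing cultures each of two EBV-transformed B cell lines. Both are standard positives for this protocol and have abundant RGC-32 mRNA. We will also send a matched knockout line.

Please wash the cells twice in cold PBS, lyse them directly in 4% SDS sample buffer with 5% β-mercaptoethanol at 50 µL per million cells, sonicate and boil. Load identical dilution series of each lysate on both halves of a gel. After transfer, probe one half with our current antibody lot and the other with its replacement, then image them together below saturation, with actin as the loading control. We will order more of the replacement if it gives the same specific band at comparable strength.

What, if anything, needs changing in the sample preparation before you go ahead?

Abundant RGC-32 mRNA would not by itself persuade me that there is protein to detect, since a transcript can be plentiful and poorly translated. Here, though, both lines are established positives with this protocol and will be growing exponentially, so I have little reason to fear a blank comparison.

Would it matter if the lysis recovered only part of the RGC-32? I cannot assume that any buffer, even 4% SDS, brings all of a particular protein onto the gel. That would be a real concern if you wanted to measure the total amount, or to call a weakly expressing line negative. Here you are comparing two antibody lots on the very same lysates, from lines known to give a band with this preparation. Whatever is missed will be missed equally on both halves, so it cannot favour either lot.

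The remaining steps suit that comparison. Washing removes serum protein, and sonication shears the DNA that would make loading uneven. The knockout identifies the specific band, while the dilution series and unsaturated imaging let us compare strength where signal still follows the amount loaded. Both halves share a gel, transfer and exposure, and actin will reveal a loading slip.

Nothing in the sample preparation needs changing. Send the cultures and both lots, and we will run it as described.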